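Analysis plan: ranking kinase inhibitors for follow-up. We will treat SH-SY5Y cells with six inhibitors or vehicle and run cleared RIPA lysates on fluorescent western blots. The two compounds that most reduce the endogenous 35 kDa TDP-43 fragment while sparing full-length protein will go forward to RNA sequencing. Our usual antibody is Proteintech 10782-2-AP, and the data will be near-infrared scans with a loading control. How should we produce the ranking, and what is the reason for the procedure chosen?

The ranking depends most on the antibody. In these lysates, 10782-2-AP shows full-length TDP-43 but does not reliably detect the scarce fragment, so an active compound could look inert. Abcam ab57105 shows both, the fragment faintly, and will be our first candidate.

The reason for this difference is unknown. Sensitivity to the fragment may differ, or blot conditions may be responsible, since the antibodies need different secondaries. A cross-reacting band has not been ruled out. The evidence is limited and qualitative, and results differ between labs, so we will check both antibodies first.

1. We will load duplicate lanes of the same vehicle, treated and TDP-43 knockdown lysates on a 4–12% gel and wet-transfer to PVDF.
2. One set will receive ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. The other will receive 10782-2-AP and its own secondary.
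3. Viewing both blots overexposed, we will look for a 35 kDa band that falls with knockdown and is strong enough in vehicle lanes to remain measurable after the reduction we seek. A fall supports its identity without proving it, because knockdown also inhibits GSK3 in these cells.
4. We will quantify each band from raw data in which it is unsaturated, subtract local background, and confirm that the 43 kDa signal does not spill into the fragment's region.
5. We will calculate full-length/loading control, fragment/loading control and fragment/full-length. Compounds that spare full-length protein will be ranked by the fall in the fragment ratios relative to vehicle.

If one antibody passes step 3, we will use it for all six compounds, and if both pass, either will do. If neither passes, we will report the fragment as undetected, make no claim that it is absent, and select no compounds from these blots.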